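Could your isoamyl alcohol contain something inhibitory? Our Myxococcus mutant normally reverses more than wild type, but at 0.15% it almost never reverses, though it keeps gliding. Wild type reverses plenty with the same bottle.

An inhibitory contaminant is unlikely, since wild type reverses with the same bottle and the mutant keeps gliding. I'd consider these explanations, in order:

1. You're overstimulating the mutant. Isoamyl alcohol stimulates Frz signalling, and cells lacking a brake such as the FrzE receiver domain can hyperreverse at low doses yet almost stop reversing at 0.15%. Excess signal is the probable cause, though the mechanism is unclear. Run both strains and a frzE null at 0, 0.01, 0.03, 0.05, 0.075, 0.1 and 0.15%. A mutant curve that starts high and falls below wild type would support this and give you a lower working dose.
2. You're missing very rapid reversals. Cells that jitter with little net movement can be scored as not reversing. Film every 3 to 5 seconds, turn off track smoothing and inspect kymographs. Long, steady runs rule this out.
3. The culture has changed or been mixed up. If it no longer hyperreverses without alcohol on the same day, restreak from the freezer and confirm the genotype.

Look at kymographs from your existing movies first, then do the dose series, scoring about 50 isolated cells per condition for 30 minutes. Add the alcohol to cooled molten agar, seal the pads and keep the delay before filming constant, because it evaporates.

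If suppression persists, check that reversals return on alcohol-free agar and that complementation restores the normal response. Then weaken the pathway by deleting frzZ, which amplifies the signal. Reversals at 0.15% should partly return if the mutant has too much signal, but not if it has too little.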